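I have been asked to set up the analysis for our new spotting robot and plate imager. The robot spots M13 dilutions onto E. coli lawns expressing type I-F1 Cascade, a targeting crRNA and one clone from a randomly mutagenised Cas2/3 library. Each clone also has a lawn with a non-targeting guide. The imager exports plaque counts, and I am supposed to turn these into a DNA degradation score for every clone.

Before writing code, I need to know what a clone with no activity would score. Type I-F1 Cascade can suppress M13 by binding alone, so even a broken Cas2/3 could get full marks. More precise counting cannot fix that. Nor can the non-targeting lawns, which lose binding and degradation together.

I will add lawns with crRNA only, crRNA plus Cas2/3, crRNA plus Cascade, and everything. If the last two match, the images tell me nothing about the library.

The robot can spot transformations instead. Each strain gets a multicopy plasmid with the PAM and a fully matched protospacer, and separately a non-target plasmid. Dilutions go onto agar with inducer and selection for every plasmid, in three independent runs.

My script will calculate interference as non-target colonies per microgram divided by target colonies per microgram. Cascade partly interferes with plasmids too, so every batch needs a Cascade-only baseline as well as wild type. Provided those two separate well beyond replicate scatter, I will score each clone by its excess over that baseline, then confirm interesting clones with purified protein.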